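Dear student,

What does a test do with something it was never built to recognise? Groundwater microbiologists clean their DNA surveys using lists of known contaminants. Those lists come mainly from bacterial work, so contaminating archaea, a separate branch of life, slip through and are taken for residents.

Sugar chemists detect terminal galactose by clipping it off with an enzyme. In zebrafish eggs, galactose attached to another galactose resists the usual bovine enzyme and goes uncounted, even while ordinary standards digest properly. Both tests are silent about unfamiliar forms. Now to your plan.

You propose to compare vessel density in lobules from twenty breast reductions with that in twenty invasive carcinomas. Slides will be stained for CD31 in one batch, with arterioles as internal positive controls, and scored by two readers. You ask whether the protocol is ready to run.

Not quite, because you too are letting a familiar form vouch for others that may escape detection. Your arterioles correspond to the ordinary standards, and lobular capillaries to the archaea or resistant sugars. Miss those, and you will credit cancer with too much vessel growth.

Lobular capillaries can be mostly CD36-positive with no visible CD31, while carcinoma vessels generally have CD31 and lack CD36. Not every laboratory finds this, so test several of your blocks with both antibodies in separate channels. Titrate CD31 on capillaries, disregard adipocytes, and confirm CD36-only structures by red cells and laminin. Then count each vessel with either marker once.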